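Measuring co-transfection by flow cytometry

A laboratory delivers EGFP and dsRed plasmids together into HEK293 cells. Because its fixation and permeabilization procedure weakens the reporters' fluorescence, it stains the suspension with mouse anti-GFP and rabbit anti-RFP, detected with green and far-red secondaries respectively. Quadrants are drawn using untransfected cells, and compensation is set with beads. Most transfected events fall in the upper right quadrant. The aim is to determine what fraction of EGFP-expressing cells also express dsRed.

Before accepting the quadrant statistics, run EGFP-only cells through the same fixation and complete antibody panel. Some rabbit anti-RFP reagents bind EGFP as well as their intended target, moving these cells into the double-positive quadrant while dsRed-only cells stay where they belong. Neither beads nor untransfected cells can reveal this, because neither contains EGFP.

Examine the control's far-red signal over the whole range of green intensity. A signal that disappears when anti-RFP is withheld implicates that antibody. Substitute another, and reset the gates so that EGFP-only cells are negative for RFP and an identically stained dsRed-only sample is positive.

The size of the error can be estimated. If f is the fraction of green experimental cells scored RFP-positive and c is that fraction in the EGFP-only tube, the true fraction is p = (f − c)/(1 − c). This assumes similar EGFP levels and complete dsRed detection. As c nears one, the estimate becomes unstable and restaining is necessary.

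How many antibodies behave this way is unknown, so test any that has not been validated under these conditions.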